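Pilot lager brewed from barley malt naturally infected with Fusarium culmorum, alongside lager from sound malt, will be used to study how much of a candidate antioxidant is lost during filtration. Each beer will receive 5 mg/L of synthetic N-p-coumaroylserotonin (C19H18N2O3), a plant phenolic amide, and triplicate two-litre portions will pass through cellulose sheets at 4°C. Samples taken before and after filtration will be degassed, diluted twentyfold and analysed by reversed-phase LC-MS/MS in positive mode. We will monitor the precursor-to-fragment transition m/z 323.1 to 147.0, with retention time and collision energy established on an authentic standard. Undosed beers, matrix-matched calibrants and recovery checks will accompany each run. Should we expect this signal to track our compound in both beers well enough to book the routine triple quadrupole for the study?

Your dose of 5 mg/L becomes 250 µg/L after dilution, or about 0.8 µM. A triple quadrupole typically measures such amides at around 1 µg/L or below, so even a 90 percent filtration loss would leave plenty of signal. The transition also makes chemical sense, since the protonated molecule is 323.14 and cleavage of the amide gives the coumaroyl ion at 147.04.

The infected malt deserves a closer look, because cereals make phenolic amides in response to fungal attack, potentially including your very compound. Suppose the malt held 1 mg/kg and all of it survived brewing. At roughly 0.17 kg of malt per litre, that would add 0.17 mg/L, about three percent of your dose. Even ten times as much would be measured in the undosed beer, and being the same molecule, it would experience the same filtration loss.

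Other compounds would have to match the precursor, fragment and retention time together. Coumaroylagmatine and coumaroyltryptamine can give the 147 fragment, but their precursors are 277 and 307. Among the fungal products, deoxynivalenol appears at 297 and zearalenone at 319. Zearalanol does share nominal mass 323, but it would be a trace constituent at most, with different retention and no coumaroyl group. Against a dose in milligrams per litre, that is negligible, and an unexpected interferent would show in the undosed samples.

Ion suppression could differ between the beers or change on filtration. However, lager with about 40 g/L of dissolved solids falls to 2 g/L on dilution, and most of that is carbohydrate that elutes well ahead of your analyte. Your matched calibrants correct the remaining difference between beers, while the recovery checks would expose a change caused by filtering. Cellulose sheets remove only a small share of dissolved material, so I would expect little change.

I think it very likely that this signal will track your compound in both beers. Book the routine triple quadrupole and run the study as you have described it.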